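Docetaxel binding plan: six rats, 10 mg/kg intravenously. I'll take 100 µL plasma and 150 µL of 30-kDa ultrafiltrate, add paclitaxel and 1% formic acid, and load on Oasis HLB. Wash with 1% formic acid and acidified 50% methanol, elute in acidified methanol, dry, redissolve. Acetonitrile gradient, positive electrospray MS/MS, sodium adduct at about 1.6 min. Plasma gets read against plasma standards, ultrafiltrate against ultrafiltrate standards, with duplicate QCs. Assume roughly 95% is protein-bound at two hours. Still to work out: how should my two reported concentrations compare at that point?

Acidification and extraction recover bound and free docetaxel from plasma, whereas the 30-kDa membrane passes only free drug. Co-eluting plasma components could alter ionisation, and more so in plasma extracts than in ultrafiltrate. However, each sample is read against standards in its own matrix, which share that effect, and paclitaxel helps correct the remaining variation. Any residual error should be small beside the difference expected. Calibration likewise accounts for the 100 and 150 µL volumes.

At two hours, the ultrafiltrate should therefore read about 5% of the plasma concentration, or roughly twentyfold lower. For example, 100 ng/mL in plasma would pair with about 5 ng/mL in ultrafiltrate.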